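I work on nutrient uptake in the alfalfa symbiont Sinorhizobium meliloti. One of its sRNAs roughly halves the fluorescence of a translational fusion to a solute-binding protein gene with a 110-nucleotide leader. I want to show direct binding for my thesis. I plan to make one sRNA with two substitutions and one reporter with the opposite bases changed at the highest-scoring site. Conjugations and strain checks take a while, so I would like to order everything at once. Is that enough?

It may be, but check the rest of that leader before ordering. The segment you are mutating could pair at two positions. If both are needed, your planned reporter would fail to rescue despite carrying a correct repair. Evidence for that requirement is thin and its frequency is unknown, so let your own sequence decide the order.

Search the leader and the start of the gene with the 10–15 sRNA bases surrounding your substitutions. Permit wobble pairs, repeat with the best hit masked, and read through for short matches the program discards.

If a second candidate turns up, order three altered reporters: one for each site and one with all four changes. Leave the Shine-Dalgarno core, start codon and local folding intact. Including the native reporter, you will have twelve strains once each is combined with empty vector, native sRNA and mutant sRNA.

Within each reporter, divide empty-vector fluorescence by fluorescence with sRNA. Rescue and escape from native sRNA only in the double means both sites contribute. Singles that respond to both sRNAs suggest redundancy. Confirm a switch by gel shift, comparing both sRNAs on the doubly altered RNA.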